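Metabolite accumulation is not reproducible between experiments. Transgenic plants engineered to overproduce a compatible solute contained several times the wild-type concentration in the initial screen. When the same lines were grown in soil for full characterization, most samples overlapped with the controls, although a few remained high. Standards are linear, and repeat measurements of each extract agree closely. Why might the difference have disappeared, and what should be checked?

The likeliest explanation is the change in growth conditions, particularly if the screen used plates, where sucrose and abundant nitrogen favor accumulation. The few high soil samples could simply reflect drier pots. Alternatively, the transgene may be segregating or becoming silenced, over generations or with age.

First, genotype high and low plants and measure transgene expression. Missing transgenes call for homozygous stocks, while low expression in carriers calls for testing younger plants, then earlier seed or other single-insertion lines. Similar expression points to precursor supply or turnover.

Then grow one seed batch under both conditions, with at least six plants per line, randomized controls and watering by weight. Harvest matched leaves at the same hour, freeze immediately and normalize to dry weight. If only the screening conditions restore the difference, test extra nitrogen or controlled drought in soil.

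If these are Arabidopsis 35S:P5CS lines that go silent around flowering, watering with 100 mM NaCl twice weekly from flowering onset may restore floral proline. Verify against salted controls, since salt also induces native P5CS1.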